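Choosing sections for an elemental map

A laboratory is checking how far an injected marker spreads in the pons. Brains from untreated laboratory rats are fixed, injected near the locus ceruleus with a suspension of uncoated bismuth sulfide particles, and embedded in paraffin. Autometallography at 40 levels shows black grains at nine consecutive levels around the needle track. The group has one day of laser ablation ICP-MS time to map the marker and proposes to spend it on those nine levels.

The marker is bismuth sulfide, which is exactly the kind of deposit that autometallography develops. It entered fixed tissue, so no metabolism could have converted it into something else.

Choosing sections by their staining goes wrong when the metal's chemical form is unknown, as in human tissue after a lifetime of exposure. Ablation measures an element in any form, while the stain reveals only reactive inorganic deposits, so unstained tissue can give a clear map. Here the form is known and reactive, and the stain detects far less of it than ablation can. The group should go ahead with its selection, as follows.

1. Confirm that a known positive section developed in the same staining run. Examine a section given only the counterstain, so that pigment or debris is not mistaken for developed grains.
2. Take an unstained 7 µm section adjacent to each of the nine positive sections. Note which side was injected and where the track lies.
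3. Map bismuth-209, starting with a 50 µm spot. Record phosphorus as well to show cellularity and help align each map with its stained neighbor.
4. Set the threshold from blanks and from tissue well away from the injection. Score the maps without consulting the grain pattern, and distrust signal confined to the section's cut edges.
5. Overlay the maps on the stained images. Where grains extend beyond the mapped signal, the likely explanation is a fringe of particles below the ablation detection limit.
6. Report the spread across levels from the staining and the distribution within each level from the maps. Describe the other 31 levels as having no marker detected by staining.

There is no need for a silver-removal control to identify these grains, because they surround an injection of a known compound in otherwise unexposed tissue. The instrument day is best spent on the nine levels, as proposed.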